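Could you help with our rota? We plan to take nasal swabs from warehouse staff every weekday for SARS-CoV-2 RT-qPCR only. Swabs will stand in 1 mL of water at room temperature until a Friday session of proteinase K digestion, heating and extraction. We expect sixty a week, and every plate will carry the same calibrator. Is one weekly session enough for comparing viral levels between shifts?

Plate-to-plate drift is the usual objection, but your shared calibrator covers that.

I would look instead at the unequal time in the queue. Unstabilised specimens keep changing, and the oldest stray furthest from their starting state. Citrated blood waiting on a mixer gives ever lower platelet counts as the platelets clump. Your loss would come by another route, probably nasal RNases, but Monday's swabs would have four days of it and Friday's almost none. Staff sampled early in the week could seem to carry less virus.

Change the tubes first, so that each swab enters water already containing 0.4 mg/mL proteinase K. One batch a fortnight is enough, since the diluted enzyme keeps on the shelf. Viral RNA then appears stable for three days unrefrigerated, although evidence is limited and longer holds are untested. That means two sessions, on Tuesday and Friday after collection. Begin each by heating the capped tubes at 37°C for 30 minutes and 75°C for another 30, handling them as infectious until you have validated inactivation.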